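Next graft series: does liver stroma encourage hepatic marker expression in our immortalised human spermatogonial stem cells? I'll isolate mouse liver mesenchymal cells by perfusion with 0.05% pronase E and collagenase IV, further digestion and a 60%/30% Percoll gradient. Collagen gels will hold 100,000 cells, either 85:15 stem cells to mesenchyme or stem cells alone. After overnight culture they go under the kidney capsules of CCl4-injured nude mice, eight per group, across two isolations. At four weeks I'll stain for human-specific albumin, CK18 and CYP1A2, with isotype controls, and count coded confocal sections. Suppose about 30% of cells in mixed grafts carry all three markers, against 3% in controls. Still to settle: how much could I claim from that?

Consider first what a stray mouse hepatocyte goes through, since it would be the obvious impostor in your grafts. It meets pronase, which preferentially destroys hepatocytes, then further digestion, a density gradient, a night in collagen and a poorly perfused graft bed. The whole mouse fraction is only 15% of the starting cells, so rare survivors would have to expand enormously and also react with your human-specific antibodies to reach 30%. That is very unlikely. Fusion with human cells is generally far too rare to fill the gap either. Isotypes don't test species specificity, so include a mouse liver section and use a human nuclear marker to define the cells you count.

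Now follow a human cell. It sits overnight in a gel that activating stellate cells may contract, then spends several days short of oxygen while vessels arrive. Both groups receive the circulating signals from the injured liver, but in mixed grafts the cell also gets local matrix, growth factors and perhaps an earlier blood supply. Stroma could therefore favour the survival or growth of marker-positive cells as well as induce the markers. Selection alone would need roughly a fourteenfold relative advantage to turn 3% into 30%, so a general survival benefit wouldn't do it, nor would starting with 85,000 human cells instead of 100,000. Recording total and positive human cells per graft will help you describe the effect. By four weeks, the acute stress of handling is long past.

You could claim that co-grafted liver mesenchymal cells increase the proportion of cells from this human line co-expressing albumin, CK18 and CYP1A2 about tenfold, or 27 percentage points, at four weeks in CCl4-injured nude mice. That answers your question positively and supports a hepatocyte-like marker phenotype. Calling the cells functional hepatocytes would need evidence such as secreted human albumin and drug metabolism, and calling the effect specific to liver stroma would need a non-liver mesenchyme arm.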